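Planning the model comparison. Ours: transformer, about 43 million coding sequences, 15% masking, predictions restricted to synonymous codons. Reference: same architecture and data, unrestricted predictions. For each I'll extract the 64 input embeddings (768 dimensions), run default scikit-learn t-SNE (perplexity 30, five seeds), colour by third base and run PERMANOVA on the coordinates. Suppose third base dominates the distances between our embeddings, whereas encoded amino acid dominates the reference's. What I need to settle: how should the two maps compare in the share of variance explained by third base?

The comparison depends on whether t-SNE carries the dominant structure into two dimensions, so I would first ask whether perplexity could manufacture or erase the groups. Very low values can fragment data, and values approaching the sample size can flatten it. With 64 codons, perplexity 30 gives each point a broad neighbourhood that comfortably includes the 15 others sharing its third base. To reverse your comparison, the algorithm would have to mix groups that dominate your distances, or assemble them in the reference against its stronger amino acid structure. Neither is likely, although the smaller amino acid clusters may blur.

The genetic code also links the two labels. Two-codon families end in either purines or pyrimidines, so clustering by amino acid can give the reference some third-base signal. However, every fourfold family contains all four endings, and the twofold families each contain two. Keeping synonyms together therefore mixes the colours, leaving this contribution well short of what true third-base clusters would produce.

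Lastly, PERMANOVA on these coordinates measures variance in the map. Because t-SNE tightens clusters and distorts the gaps between them, the percentages may differ considerably from those in 768 dimensions. That affects the size of the difference, but is very unlikely to change its direction under your supposition.

Your model's map should show a clearly larger share of variance explained by third base, consistently across the five seeds. Expect grouping by ending in yours and mixed colours within amino acid groups in the reference. The reference's R² should be low, perhaps near the shuffled-label expectation of 3/63, or about 5%. Report these values as properties of the maps, and run the same PERMANOVA on the original distances if you want a percentage for the embeddings themselves.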